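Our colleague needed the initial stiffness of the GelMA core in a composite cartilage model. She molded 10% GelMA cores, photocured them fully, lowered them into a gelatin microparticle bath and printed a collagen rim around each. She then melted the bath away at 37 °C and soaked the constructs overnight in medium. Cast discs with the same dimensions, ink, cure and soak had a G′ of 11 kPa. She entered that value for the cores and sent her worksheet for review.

Her entry is appropriate. Seeing GelMA and a gelatin bath in one protocol is a reason to read closely, because GelMA extruded into such a bath can have less than a tenth of its cast modulus. The likely mechanism requires particles to mix with the ink before crosslinking, so that warming leaves pores throughout the network.

The order of her steps rules that out. Each core was molded and fully cured before it touched the slurry, and microparticles cannot mix into an intact, crosslinked gel. Only the collagen was printed. The cores therefore remain comparable to her reference discs, and 11 kPa should stand without any reduction.

She should finish the worksheet in the normal way, giving the variation among independent castings along with the temperature, strain and frequency of the test. The value should be identified as the bulk modulus of the core at the start of culture. If she later needs the stiffness of the rim or the assembled construct, that will require a separate measurement.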